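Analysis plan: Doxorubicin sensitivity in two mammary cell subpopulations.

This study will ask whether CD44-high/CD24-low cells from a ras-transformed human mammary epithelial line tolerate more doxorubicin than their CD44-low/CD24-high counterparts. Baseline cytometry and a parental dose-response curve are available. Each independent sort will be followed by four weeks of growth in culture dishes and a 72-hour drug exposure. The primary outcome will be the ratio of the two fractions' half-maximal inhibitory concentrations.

The ratio is interpretable only if both populations retain their identities until treatment, which depends heavily on the expansion medium. Both will therefore be grown as attached cultures in equal parts DMEM and F12 with 10% foetal calf serum, 10 µg/mL insulin, 10 ng/mL EGF and 0.5 µg/mL hydrocortisone. Penicillin/streptomycin will be included, with 1 µg/mL puromycin only if resistance is confirmed. Stability beyond approximately one month will not be assumed.

Serum-free mammosphere medium is excluded despite its association with stemness. Under adherent conditions, it permits stem-like cells to yield epithelial CD44-low/CD24-high progeny within 14 days and does not keep sorted non-stem cells alive. One arm would be diluted and its comparator lost.

Because support comes from a single model and reports conflict, a 14-day pilot will first assess viability, markers and morphology of both fractions in each candidate medium. Any stability will be attributed to the whole formulation, since the role of serum is unproven.

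Cultures must meet four conditions to enter the analysis.

1. Post-sort purity must exceed 99.5% in both arms.
2. Plating densities and passage intervals must follow each fraction's measured growth.
3. CD44/CD24 profiles, gated against parental cells, must hold at weekly checks and at treatment. Stem-like cultures must retain mesenchymal morphology and vimentin, with no cytokeratin 14. Epithelial islands or increasing CD24 will trigger a review of the medium before any repeat sort.
4. Separate aliquots must behave as expected when seeded at 5,000 cells per well in ultralow-attachment 96-well plates, dissociated on day seven and reseeded. Stem-like cells should regenerate spheres, while non-stem cells should give only very small clusters.

Log concentration ratios will be calculated within each sort and reported alongside treatment-day purity.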